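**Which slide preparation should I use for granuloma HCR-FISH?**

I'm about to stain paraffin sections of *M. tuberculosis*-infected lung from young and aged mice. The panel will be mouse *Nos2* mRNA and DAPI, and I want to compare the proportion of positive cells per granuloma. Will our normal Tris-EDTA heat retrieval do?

Yes. Retrieval falls short when the target RNA is inside the bacilli. For that purpose, sequential envelope digestion reveals additional bacteria and their mRNA, though labs report differing results and you would verify it locally with an expressed bacterial transcript.

Your only target is mouse *Nos2*, which sits in host cells and labels well after heat alone. Dewax, rehydrate and retrieve in Tris-EDTA at 95°C for 15 minutes. Cool gradually, wash, prehybridize and run HCR with your normal controls. Use that same routine for both age groups.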